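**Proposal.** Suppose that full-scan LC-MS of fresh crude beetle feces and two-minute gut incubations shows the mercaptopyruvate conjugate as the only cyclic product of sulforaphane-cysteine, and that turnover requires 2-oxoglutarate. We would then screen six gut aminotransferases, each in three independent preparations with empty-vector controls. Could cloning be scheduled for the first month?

**Review.** Background activity from the expression host is the usual objection, but the empty vectors address it.

The schedule depends on inferring an enzyme from its product, which misleads if handling makes that product from something else. Primer dimers, for instance, can arise during DNA cleanup because a polymerase is still working. For this conjugate, the danger requires a 4-amino analogue, one dalton lighter, which retains cysteine's nitrogen and converts spontaneously during purification, imitating transamination.

Under your supposition, however, that analogue is absent from both fresh material and brief incubations, where it should be easiest to see. Turnover also needs a keto acid, as transamination does. Those are the conditions for pursuing aminotransferases, so clone all six in the first month and screen them as proposed.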